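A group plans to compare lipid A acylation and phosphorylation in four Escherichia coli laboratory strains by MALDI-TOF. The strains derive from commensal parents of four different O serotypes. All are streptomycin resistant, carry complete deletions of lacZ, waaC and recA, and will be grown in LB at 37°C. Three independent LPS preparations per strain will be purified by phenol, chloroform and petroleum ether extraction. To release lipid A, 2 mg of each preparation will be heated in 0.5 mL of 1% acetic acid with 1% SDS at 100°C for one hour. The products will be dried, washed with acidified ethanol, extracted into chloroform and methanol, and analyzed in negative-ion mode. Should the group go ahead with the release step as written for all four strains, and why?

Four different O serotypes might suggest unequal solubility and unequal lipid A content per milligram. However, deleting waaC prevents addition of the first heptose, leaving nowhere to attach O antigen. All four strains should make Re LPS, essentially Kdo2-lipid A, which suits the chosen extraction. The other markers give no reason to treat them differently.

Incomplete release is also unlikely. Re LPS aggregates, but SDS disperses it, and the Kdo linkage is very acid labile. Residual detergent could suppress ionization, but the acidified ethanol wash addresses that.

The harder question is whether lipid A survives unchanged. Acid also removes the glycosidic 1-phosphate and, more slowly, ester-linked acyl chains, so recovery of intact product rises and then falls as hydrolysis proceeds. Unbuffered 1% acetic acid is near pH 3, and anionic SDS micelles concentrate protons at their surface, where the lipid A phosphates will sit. What matters for a comparison, though, is whether that chemistry would destroy most of the product or act unequally across strains. Neither is likely. The Kdo ketoside breaks much faster than the acyl esters or the glycosidic phosphate, and an hour in 1% acetic acid is an ordinary exposure for lipid A. Each tube also holds the same mass of essentially the same glycolipid, with no parental outer core or O antigen to alter its dispersal or cleavage. Any modest phosphate loss should therefore form a common background against which the strains can be compared, and it gives no strong reason to change the recipe.

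The release should proceed as planned for all four strains, using 1% acetic acid and 1% SDS at 100°C for one hour. The only precaution needed is to time the heating equally, and the three preparations already planned will show whether a difference exceeds ordinary variation. Hexa-acylated, bisphosphorylated lipid A near m/z 1796 is expected in each strain, with some monophosphoryl product. Confidence is high that one protocol suits all four, and lower that minor species will retain their exact native proportions.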